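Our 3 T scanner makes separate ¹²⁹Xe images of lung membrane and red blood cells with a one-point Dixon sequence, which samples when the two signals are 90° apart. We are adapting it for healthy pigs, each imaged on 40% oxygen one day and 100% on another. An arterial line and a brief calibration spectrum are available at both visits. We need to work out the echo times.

Two signals separated by Δf hertz accumulate a phase difference of 360° × Δf × t. They therefore reach 90° at t = 1/(4Δf), ignoring phase gained during excitation. At 3 T, Δf is about 35.3 times their separation in ppm.

Arterial hemoglobin is essentially saturated at both visits, so experience with humans suggests that one timing would serve. In pigs, however, oxygen drives the red cell resonance down instead of up, and the movement appears to persist past saturation. Estimate its position from arterial oxygen pressure as 208.8 − 0.01 × (PaO₂ − 180) ppm, for roughly 180 to 390 mmHg.

The membrane remains near 197 ppm, so the gap should contract from about 12 to 10 ppm. The ideal time then lengthens from about 0.59 to 0.71 ms. Reusing the shorter time would give only 75° and mix the images.

These estimates rest on little evidence and apply only to healthy pigs. At each visit, allow 20 minutes of equilibration, measure PaO₂ and set the timing from a fresh spectrum. Regress separation on PaO₂ to plan later sessions.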